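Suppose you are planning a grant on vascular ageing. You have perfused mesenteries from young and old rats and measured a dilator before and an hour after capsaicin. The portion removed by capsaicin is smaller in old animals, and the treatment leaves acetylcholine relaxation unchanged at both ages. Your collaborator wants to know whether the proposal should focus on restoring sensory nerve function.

That grant could target the wrong cell. Capsaicin releases the neuropeptide CGRP, which can nearly erase stimulated endothelial nitric oxide within an hour, while prostanoids prop up acetylcholine relaxation. Your old rats may simply have had less nitric oxide to lose.

At each age, check for that loss using acetylcholine under 10 µM indomethacin and 70 mM KCl. Then, in other beds at matched phenylephrine tone, recalculate the dilator's vehicle-minus-capsaicin relaxation with indomethacin and 100 µM nitro-L-arginine, given for at least 45 minutes. An age gap that survives supports pursuing nerves.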